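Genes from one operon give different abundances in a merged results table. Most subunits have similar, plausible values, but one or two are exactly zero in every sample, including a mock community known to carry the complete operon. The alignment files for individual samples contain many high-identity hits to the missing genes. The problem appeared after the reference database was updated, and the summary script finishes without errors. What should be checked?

Check first that the reference identifiers in the alignment files still match those in the table that assigns sequences to genes. Good alignments with exact zeros everywhere mean the hits are being lost during summarising, and a failed lookup filled with zero would raise no error.

The quickest test is to take one missing gene in the mock community and count its hits after each stage (parsing, filtering, lookup, normalisation and merging), alongside a subunit that works. The stage where they vanish should point to one of these causes, listed with the likeliest first.

1. The identifiers or gene names changed. Look for new accession versions, synonyms, capitalisation, extra delimiters and hidden whitespace, and check any gene list written into the script. Rebuild the mapping table and search index from the same FASTA file.

2. The length table is out of date. New references with no length produce missing values on normalisation, and a single one can wipe out a gene's sum before being converted to zero. If raw counts survive but normalised values don't, regenerate the lengths.

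3. The update added duplicate or nearly identical references. Reads then map equally well to several entries and fail a uniqueness or mapping quality filter. Remove duplicates, or count at gene level so that ties within a gene are kept.

4. The new entries fail another filter or receive another label. A fused or much longer reference can fail a subject coverage cutoff, or send its counts to a different row. Look for new or inflated rows, and correct the annotation or split the fusion into its subunits.

If the trace is unclear, run the mock against the old and new databases with the same script and compare the entries for the affected genes. Unless the reference sequences need changing, you can probably reuse the existing alignments.

After the fix, regenerate the whole table, because plausible subunits may also have lost some hits. Make the script stop on unmatched identifiers or missing lengths, and require the mock to return every subunit at roughly equal length-corrected coverage after each update.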